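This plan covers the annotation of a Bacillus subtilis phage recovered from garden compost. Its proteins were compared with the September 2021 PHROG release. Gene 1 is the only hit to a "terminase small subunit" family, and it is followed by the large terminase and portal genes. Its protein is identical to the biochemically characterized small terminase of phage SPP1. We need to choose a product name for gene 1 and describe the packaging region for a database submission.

We will name gene 1 "terminase small subunit", as the family match indicates.

Copying a label goes wrong when the family itself is misnamed, which even an excellent E-value cannot reveal. That is probably true of phrog_800 in this release. In Kuttervirus, its supposed small terminase duplicates a role filled elsewhere, sits among nucleotide metabolism genes and matches deoxynucleoside kinase structures. Such agreement among independent clues justifies overriding a label.

Here the protein is identical to one whose function was established experimentally, so its name does not depend on the database curators being right. The rest of the annotation agrees, with a single small subunit in the expected place beside the large one. Gene 1 needs no further investigation.

We will confirm that the hit meets our usual cutoffs of at least 80% probability and an E-value of at most 1e-4. The submission will give the family, the release and the identity to the SPP1 protein as evidence, and will describe the two terminase genes and the portal gene as the DNA packaging region.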